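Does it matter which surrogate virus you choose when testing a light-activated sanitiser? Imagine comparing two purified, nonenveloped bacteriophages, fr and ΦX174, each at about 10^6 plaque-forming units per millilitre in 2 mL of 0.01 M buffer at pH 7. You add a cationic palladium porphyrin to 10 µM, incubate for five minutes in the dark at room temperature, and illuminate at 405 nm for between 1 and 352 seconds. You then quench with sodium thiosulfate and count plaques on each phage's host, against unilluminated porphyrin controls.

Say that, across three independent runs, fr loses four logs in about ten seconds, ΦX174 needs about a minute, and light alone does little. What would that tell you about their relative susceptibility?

The sequence of exposure, quenching and plaque counting comes from chemical disinfection testing, where it relies on the quench ending the treatment. Thiosulfate destroys chlorine, but a porphyrin is a photocatalyst that can remain active and bound to virions. The effective stop here is switching off the lamp, so room light during plating could add damage. To create the observed gap, however, that stray exposure would have to rival the deliberate illumination near the porphyrin's strongest absorption band. This is unlikely with subdued lighting and serial dilution, and the unilluminated porphyrin controls receive the same handling. They also account for dark toxicity and effects of carried-over reagents on each host.

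Plaque counting further assumes that an infectious unit is usually one particle. Clumps survive until their last member is inactivated, and ΦX174 is near its isoelectric point at pH 7. Yet at about 10⁶ PFU/mL, collisions are too rare for much clumping within minutes. Even pre-existing clumps of ten would, without shielding, require roughly five logs of individual inactivation to show four, adding only about a quarter to the time. A sixfold gap would need heavy, protective aggregation, which is unlikely in purified stocks. Both phages are otherwise well suited to this assay.

The result therefore indicates that fr is about six times more susceptible under these conditions, averaging roughly 0.4 log per second against 0.07 for ΦX174 at the same irradiance. The weak effect of light alone supports photosensitisation as the cause. The comparison does not identify whether genome chemistry, capsid permeability or porphyrin binding is responsible, and the ratio may change in other media. Surrogate choice does matter: fr would make the sanitiser look considerably more effective, while ΦX174 is the more conservative of the two, although neither alone establishes performance against a particular human virus.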